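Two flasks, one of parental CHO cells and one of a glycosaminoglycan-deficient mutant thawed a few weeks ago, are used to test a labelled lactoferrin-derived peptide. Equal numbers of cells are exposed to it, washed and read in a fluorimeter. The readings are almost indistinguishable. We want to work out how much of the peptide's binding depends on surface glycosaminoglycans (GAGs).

A fluorimeter adds up light from individual cells. Let a GAG-free cell contribute B on average, and a parental cell B + G. We seek G.

Suppose a fraction f of the mutant flask makes GAGs and binds like the parent. Its mean is then

M = (1 − f)B + f(B + G) = B + fG.

Subtracting this from the parental mean P gives

P − M = (1 − f)G.

Thus matching readings can mean either that G is small or that f is large. At f = 0.9, nine tenths of the effect vanishes, however many replicates we run. Nor can we assume f = 0, since producers can take over a low-passage stock within weeks. The frequency and cause of this are poorly established, so the procedure follows from measuring f and bringing it to zero.

1. Measure f at the binding passage. Rest trypsinised cells in medium for about an hour, then stain both lines for heparan sulfate (HS) with 10E4, including viability dye and a secondary-only control. Read the positive fraction from flow histograms.

2. If the mutant is mixed, subclone it, because dividing by a small 1 − f magnifies noise. Seed 0.5–1 cell per well, confirm single colonies microscopically, and stain about twenty. Retain a negative clone and a positive sibling.

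3. Because f can drift, freeze early and restain with each experiment.

4. Measure binding on ice by flow cytometry. Using medians, estimate G as (positive clone − its unstained value) − (negative clone − its unstained value).

5. Cross-check by adding heparin or HS with the peptide, starting at 0.03–3 µg per 100,000 cells, with hyaluronan as the unsulfated comparator. Selective inhibition supports recognition of sulfated GAGs, although weak binders may show none.

Call residual binding above assay background HS-independent, since the stain says nothing about other GAGs, sialylated glycans or sulfated lipids. With f unmeasured, P ≈ M remains inconclusive.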